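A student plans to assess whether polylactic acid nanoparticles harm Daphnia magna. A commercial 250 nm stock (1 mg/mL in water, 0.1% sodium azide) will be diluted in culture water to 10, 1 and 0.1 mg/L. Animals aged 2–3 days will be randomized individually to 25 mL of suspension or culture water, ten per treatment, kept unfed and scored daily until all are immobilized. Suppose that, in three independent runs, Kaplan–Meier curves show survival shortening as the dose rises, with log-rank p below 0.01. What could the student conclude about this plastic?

The thing to work out first is what comes along with the particles. Sodium azide at 0.1% is 1 g/L, the same mass concentration as the plastic. Diluting the stock therefore gives 10, 1 and 0.1 mg/L of sodium azide in the three treatments, while the culture water control gets none. Every increase in plastic is also an equal increase in a respiratory poison that inhibits cytochrome c oxidase.

Is that enough to matter? Sodium azide immobilizes Daphnia within about two days at roughly a few milligrams per litre, so the top dose could be lethal from the preservative alone. The middle dose could plausibly shorten survival too, since exposure continues until the animals are immobile, although an effect at the lowest dose is less certain. Withholding food makes this partly a test of how long their energy reserves last, which may increase their sensitivity. Starvation is shared by the controls and cannot itself explain the trend, but azide can. It would also do so in every run, so the reproducibility and small p value do not separate it from the plastic.

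The student could conclude that this commercial formulation shortens the survival of unfed Daphnia, but could not attribute that to polylactic acid. Azide is the likeliest cause, and a particle effect is neither shown nor excluded. I would have the student dialyse or ultrafilter the stock, or buy it without preservative, then check the size and concentration of the particles before repeating the exposure. Alongside it, they should run sodium azide alone at 10, 1 and 0.1 mg/L and a particle-free filtrate of the original stock. If those reproduce the curves while washed particles match culture water, the preservative explains the result. Harm that persists with washed particles, but is absent from their final wash liquid, would implicate the particles.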